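A volunteer steering a rotated cursor is told to stop compensating and reach straight. Such trials are meant to isolate unconscious learning, but some deliberate aiming probably persists. When aiming is strong, its remnant can pass for improved unconscious learning.

Mouse cells immortalised with large T protein supposedly lack working p53, a damage-response regulator. Severe, lasting DNA damage still induces its target genes, probably by activating enough restrained protein. In both cases, strong input seems to expose incomplete suppression.

Exercise.

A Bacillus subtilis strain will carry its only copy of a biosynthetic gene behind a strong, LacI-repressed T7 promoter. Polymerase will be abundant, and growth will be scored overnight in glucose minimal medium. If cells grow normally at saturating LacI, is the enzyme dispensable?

Solution. That does not follow. LacI corresponds to the instruction or to large T, and polymerase to the strong input. Leftover enzyme could support growth and make a necessary gene look optional, so compare a deletion.

In E. coli, repressed T7 promoters keep a leak δx regardless of extra repressor. Drive x is polymerase level over the core's activation constant, and δ belongs to the operator. Test this in Bacillus with a reporter. Titrate polymerase to fit a competitive-binding model with a free activation exponent, then titrate LacI to its plateau and add δx, taking δ = (floor − background)/x. If a second core and polymerase level confirm the fit, use it to choose a lower drive for depletion.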